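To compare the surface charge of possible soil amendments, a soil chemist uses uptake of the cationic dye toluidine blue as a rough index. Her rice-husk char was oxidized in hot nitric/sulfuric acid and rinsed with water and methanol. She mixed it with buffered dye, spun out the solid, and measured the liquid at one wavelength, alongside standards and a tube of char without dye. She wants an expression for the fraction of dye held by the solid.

Begin with everything that absorbs light in the cuvette. Harshly oxidized char can release soluble fragments even after rinsing, and these appear to bind dye, displacing its band by around 35 nm to longer wavelengths. For path length l, the Beer–Lambert law gives

A = l(εu × Cu + εb × Cb) + AL.

Here Cu and Cb are the unbound and fragment-bound dye concentrations, εu and εb are their absorptivities, and AL is the fragments' own absorbance. The dye still dissolved is Cf = Cu + Cb. Subtracting the char blank removes AL, and the ordinary calibration then returns

Capparent = Cu + (εb/εu) × Cb.

This equals Cf only if nothing is bound or both forms absorb equally. At the original maximum, εb is probably smaller, so dissolved dye gets credited to the solid. Moving to the new maximum still leaves two unknown concentrations and one reading. The percentage must therefore wait for these steps, repeated for each char, dye and pH.

1. Shake char in dye-free buffer at the assay's dose and contact time, then centrifuge. Brown liquid is a warning.
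2. Scan this leachate, the test supernatant and a dye-only control. Subtract the leachate spectrum from the test spectrum, and compare peak position and shape with the control, allowing for replicate scatter.
3. Add known dye concentrations to solid-free leachate and compare the blank-corrected spectra with buffer standards. With the solid absent, any difference indicates interference.
4. If shape and response are unchanged, calculate percent uptake as 100 × (C0 − Cf)/C0, where C0 is the control concentration.
5. If they change, report the leaching and spectral change, declare uptake unquantifiable by this assay, and leave the char unranked. A number requires a separately validated method, such as extracting dye from the solid.

The binding model is inferred, and step 3 is an untested consequence of it. Her own spectra must establish whether rice-husk char behaves this way.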